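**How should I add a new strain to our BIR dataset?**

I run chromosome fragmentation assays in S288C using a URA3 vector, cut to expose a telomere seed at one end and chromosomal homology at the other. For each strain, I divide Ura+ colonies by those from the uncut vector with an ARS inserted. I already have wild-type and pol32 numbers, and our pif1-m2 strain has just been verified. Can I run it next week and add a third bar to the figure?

**Best answer**

Change your circular control first. It still carries the telomere seed, and such a circle can give no transformants in pif1-m2 while behaving well in wild type and pol32. Heavier plating is unlikely to rescue it. Zero colonies leave you without a ratio, and a few colonies inflate it, possibly masking a BIR defect.

Get a URA3 CEN/ARS plasmid without telomeric sequence, such as pRS316. From each competent batch, transform one aliquot with 100 ng of it and another with 100 ng of cut vector. Pilot your dilutions, since the new plasmid may give more colonies. Scale both counts up to the whole transformation, then divide cut-vector colonies by pRS316 colonies.

You also need to redo your other two bars with pRS316, running all three strains in at least three independent experiments. Ratios based on different control plasmids aren't comparable.

The evidence is limited to one vector, and the seed is only the likely culprit. To check yours, transform the mutant with the same circular backbone with and without the seed, plating the entire seed-bearing transformation.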